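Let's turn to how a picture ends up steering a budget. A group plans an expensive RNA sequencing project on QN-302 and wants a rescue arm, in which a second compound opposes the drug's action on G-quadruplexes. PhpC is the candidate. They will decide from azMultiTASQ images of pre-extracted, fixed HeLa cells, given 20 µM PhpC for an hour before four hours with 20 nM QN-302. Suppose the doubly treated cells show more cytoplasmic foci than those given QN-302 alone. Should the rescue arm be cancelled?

Most people would put those two counts side by side, see no drop and cancel. But PhpC on its own drives cytoplasmic foci up about four- to fivefold under these conditions. The two groups start from different levels, so you could discard a useful compound because of its baseline.

You need four groups: no drug, QN-302, PhpC and both. Count each compartment at fixed thresholds. Now ask what QN-302 does relative to no drug, and what the pair does relative to PhpC, in added foci as well as fold change.

Expect a smaller fold change after PhpC. Does that earn it the sequencing money? Not yet, because dividing by a larger number gives a smaller answer anyway. So stain the same four treatments for γH2AX. This measures DNA damage rather than folding, and PhpC alone leaves it where it was, which makes the simple comparison fair. In these cells PhpC cuts the stabilizer's fold rise in γH2AX by about half.

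Tell the group to base the purchase on this fuller experiment, and to fund the rescue arm when that drop in damage appears.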